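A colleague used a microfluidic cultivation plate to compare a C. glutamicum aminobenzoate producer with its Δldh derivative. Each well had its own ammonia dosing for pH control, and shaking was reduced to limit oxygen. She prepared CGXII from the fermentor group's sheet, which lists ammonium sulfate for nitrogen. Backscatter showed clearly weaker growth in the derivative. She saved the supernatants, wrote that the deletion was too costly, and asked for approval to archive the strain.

I would not archive it on this evidence. The borrowed recipe leaves out urea, whose addition can bring a half-grown Δldh culture up to roughly parental density. These wells share the relevant feature of a fermentor: a culture that acidifies less is given less ammonia. Carbon dioxide from urea may matter too, so a nitrogen calculation cannot settle the question.

First, assay the saved supernatants. Convert backscatter to dry weight with a calibration, then divide each titre by biomass at harvest. A high ratio with a respectable titre earns the strain a place on the shortlist.

Next, fill a plate with replicate wells of both strains, giving half of each set 5 g/L sterile-filtered urea on top of the ammonium sulfate. Hold shaking, gassing and volume constant, and provide acid for any initial alkaline drift. Compare growth, glucose use, ammonia delivery and by-products.

Rescue has little supporting evidence across strains and formats, so this plate is the check. If it works, judge both strains in urea-containing fed-batch by titre, yield and volumetric productivity.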